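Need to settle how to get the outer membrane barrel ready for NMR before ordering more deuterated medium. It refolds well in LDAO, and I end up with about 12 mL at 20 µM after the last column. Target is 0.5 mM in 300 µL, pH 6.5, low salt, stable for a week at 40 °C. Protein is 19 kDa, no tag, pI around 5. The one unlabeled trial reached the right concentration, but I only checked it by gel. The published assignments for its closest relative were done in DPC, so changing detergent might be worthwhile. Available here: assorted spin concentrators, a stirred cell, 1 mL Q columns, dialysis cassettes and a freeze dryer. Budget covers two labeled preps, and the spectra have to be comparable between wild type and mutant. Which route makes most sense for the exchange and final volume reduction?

I'd exchange into DPC on a Q column, elute in a small volume, dialyze and finish with a short spin. Concentrating 40-fold directly, by spin or stirred cell, also concentrates micelles at the low cutoff your barrel needs, and freeze-drying retains all the detergent. Either can give broad lines and mismatched samples that look fine on a gel.

Load your 4.6 mg at pH 8 in low salt. Wash with 20 column volumes of 0.15% DPC, then step elute with 0.4 M NaCl in the same buffer, ideally in reverse flow, aiming for 1.5 mL. Dialyze against 20 mM phosphate, pH 6.5, with 0.15% DPC, then concentrate in a 10 kDa device. Use the same model for wild type and mutant, since devices with the same cutoff can retain different amounts of detergent. You need 63% recovery, so keep every fraction.

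Measure DPC and residual LDAO by 1D proton NMR against standards, then top both samples up to the same DPC concentration, typically 100 to 150 mM. Match pH and salt, and include 5 to 10% D2O within the 300 µL.

Before ordering deuterated medium, rehearse with a cheap nitrogen-15 prep and compare TROSY spectra before and after a week at 40 °C. Save some material in LDAO, and if that gives better spectra, use the same route with LDAO throughout. If the barrel elutes poorly from Q, try refolding directly into DPC, budgeting the total detergent for the final volume.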